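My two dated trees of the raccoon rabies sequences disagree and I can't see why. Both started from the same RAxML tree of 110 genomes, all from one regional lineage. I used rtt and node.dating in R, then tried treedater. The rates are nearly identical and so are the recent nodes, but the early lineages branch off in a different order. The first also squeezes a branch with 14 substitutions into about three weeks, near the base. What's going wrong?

The two trees are most likely rooted in different places. rtt picks the root that gives the best root-to-tip regression and node.dating keeps it, whereas treedater estimates the root and dates together when given an unrooted tree. Moving the root changes the apparent order of early lineages while barely affecting the rate or recent nodes.

The squeezed branch makes me suspect the rtt root. Rabies genomes gain roughly two to four substitutions a year, so 14 should take several years. Regression ignores shared ancestry and can misplace the root even under a strict clock, forcing a branch like that into almost no time.

To check, unroot both trees and compare them with ape's dist.topo. Zero means the branching differs only by rooting. Otherwise, look for polytomies that were resolved differently. Then give treedater the rtt-rooted tree and see whether the squeeze returns. If it does, work from the tree that treedater rooted itself.

The best independent check on that root is to add a few raccoon variant genomes from a neighbouring region, rerun RAxML, root on them and prune them. Give that rooted tree to both methods, with a strict clock in treedater for a fair comparison.

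If the branch stays compressed, check the dates and sequence quality of its descendants, and let node.dating run more optimisation steps. Without a usable outgroup, keep treedater's root as your working estimate. If the early order matters, run BEAST, which is manageable for 110 genomes and averages over root positions, and report that order as unresolved if support is split.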